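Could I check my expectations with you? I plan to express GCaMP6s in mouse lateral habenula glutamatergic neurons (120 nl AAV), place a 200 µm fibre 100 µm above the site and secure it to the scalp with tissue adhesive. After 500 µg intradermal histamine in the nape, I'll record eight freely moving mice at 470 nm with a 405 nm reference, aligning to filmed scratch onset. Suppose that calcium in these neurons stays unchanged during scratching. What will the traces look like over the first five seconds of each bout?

With calcium constant, the traces will be flat only if the fibre keeps viewing the same tissue with the same efficiency. That depends on the mounting, and here the fibre is glued to the scalp. Mouse scalp slides freely over the skull and is continuous with the nape, the very skin being scratched. Each hind-paw stroke will therefore tug on the implant, as will the patch cord when the head turns.

The tip sits only 100 µm above a small nucleus, and most collected light comes from within a few hundred micrometres. A shift of tens of micrometres could plausibly change fluorescence by a few percent, as a rough estimate, which is comparable to a real response. A skull-cemented fibre usually moves little, but skin can move by a millimetre or more. Because the movement starts with scratching, averaging across bouts and eight mice will preserve any consistent component.

The 405 nm reference will reveal much of this and remove some of it. However, correction assumes that both channels change in a fixed proportion. They differ in tissue penetration and in their share of autofluorescence, so large displacements relative to the labelled cells will leave a residual. Repeated movement will also damage the tissue.

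The traces are therefore unlikely to be flat. Expect abrupt deflections at scratch onset in both channels, with jitter during the strokes and steps or slow shifts that may outlast the bout. The sign and size will vary between mice, and the corrected average could resemble activation or inhibition despite unchanged calcium. Some implants may loosen entirely. The remedy is to anchor the ferrule to exposed, dried skull with dental cement, ideally with screws, and to check GFP-only mice during scratching. With that mounting, the corrected traces should be essentially flat over the five seconds.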